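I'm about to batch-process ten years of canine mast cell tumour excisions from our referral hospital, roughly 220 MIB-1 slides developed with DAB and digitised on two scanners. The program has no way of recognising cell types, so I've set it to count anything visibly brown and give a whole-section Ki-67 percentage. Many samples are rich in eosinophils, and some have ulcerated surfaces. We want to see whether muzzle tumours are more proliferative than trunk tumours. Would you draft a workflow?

A quick run with that setting could make the more inflamed site look more proliferative. Eosinophils and neutrophils frequently acquire a light, nonspecific DAB signal, and reactive stromal cells also label. Most mast cell tumours cycle slowly, so these bystanders can easily score positive more often than the tumour itself and push the percentage up. Expressing the same count per area leaves them in it. Use staining strength to filter them instead.

1. Draw around the entire tumour, cutting out ulcerated surface, adnexa, large vessels and lymphoid aggregates.
2. Grade inflammation per 100 tumour cells: fewer than one inflammatory cell is negligible, one to ten is mild, and more than ten is marked.
3. Sample average DAB from each nucleus's centre, where edges and background interfere least.
4. Create four classes on a scale from 0 (darkest) to 255. Begin with strong under 70, moderate 70–120, weak 120–170 and negative over 170. If your program uses optical density, log10(255/value), strong begins near 0.56, though scales vary.
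5. Spend most of your effort calibrating on inflamed sections. Cells you can recognise as granulocytes must fall short of strong, while unmistakably labelled tumour nuclei must qualify. Compare both scanners and any staining protocols used over the decade before settling the limits.
6. Compare sites using strong count / tumour area in mm². Export the percentage and all four counts as well, because some proliferating tumour cells are paler.
7. Review overlays where granulocytes are thickest, and check a subset by hand. Label markedly inflamed tumours as unreliable, then repeat the site comparison with them removed.

Should your granulocytes prove unstained, expect them to lower the percentage, with less benefit from filtering. The strong class probably enriches for tumour cells, but establishing that requires double labelling, such as KIT with Ki-67. Avoid applying manual hotspot cutoffs to these whole-section values, whose link to survival remains exploratory.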